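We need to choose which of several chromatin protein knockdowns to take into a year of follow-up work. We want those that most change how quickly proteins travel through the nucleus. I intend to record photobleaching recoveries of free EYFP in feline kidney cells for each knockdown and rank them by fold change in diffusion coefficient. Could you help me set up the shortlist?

Settle the fitting before you rank anything. In these cells, a hit of about 1.5-fold from the basic one-component formula can be matched in simulation by leaving the fast coefficient alone and making a few percent of the EYFP slow. You could spend your year on a general speed change that the curves never established.

The essential change is to simulate the bleach with its true timing and the nuclear outline of each knockdown. Reports of a slow pool are inconsistent across labs, so examine every knockdown and the control cells.

Use one component initially, and check both ends of the residual plot across independent transfections. Run purified EYFP in viscous buffer alongside, fixing the imaging or model if it fits poorly. For recurring discrepancies unique to nuclei, try two components from 96% at 50 µm²/s and 4% at 1 µm²/s, keeping the extra one only if it resolves them.

Make one ranking for the fast or single coefficient and another for slow fraction. Both describe curves, as widespread hindrance can pass for a pool. Draw your shortlist from the first, and file the second as changes in recovery shape.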